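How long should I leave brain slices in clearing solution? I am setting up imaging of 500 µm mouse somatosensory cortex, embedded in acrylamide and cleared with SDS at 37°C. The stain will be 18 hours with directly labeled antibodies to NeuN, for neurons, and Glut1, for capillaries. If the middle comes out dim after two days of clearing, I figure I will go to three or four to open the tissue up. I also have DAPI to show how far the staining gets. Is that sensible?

Hold the SDS step at two days to begin with, even if the middle is dim. In embedded mouse cortex of this thickness cleared at 37°C, a third day reduces how far both antibodies stain in 18 hours. Going from one day to two does help NeuN, so don't simply minimize clearing either. DAPI looks unchanged in this tissue and will not warn you.

For the preparation, fix in 4% paraformaldehyde at 4°C for 48 hours, and embed in 4% acrylamide with no paraformaldehyde in the gel. Clear in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, at pH 8.5–9 and 37°C. Wash for one day in phosphate-buffered saline containing 0.2% Triton X-100, and finish with an hour at 50°C in that buffer. Apply the conjugated antibodies at 5 µg/mL at room temperature. The heating and the room-temperature incubation each improve both labels. For your real samples, allow three days of staining.

Other benches get differing answers on clearing time, so run your own comparison:

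1. Clear matched slices for one, two and three days, plus four if you are considering it.
2. Wash them equally and stain all of them for the same 18–24 hours.
3. Image from top to bottom without changing settings, since similar surfaces can hide different interiors.
4. Subtract background, then compare brightness and the depth where signal falls to half its peak. You need both, as feeble binding can pass for good penetration.

A longer time is fine if it does no worse. If it loses, take the best shorter time at which you can still image the middle.

Should you need the extra clearing just to see through the slice, the first thing to try is a longer stain on a spare, though that rescue is unproven. Adopt it if the center labels well, and cut thinner slices if it doesn't.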